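A pharmacologist would naturally suppose that weakening DNMT1, the enzyme that maintains DNA methylation, matters only for methylation. Yet with scarce, truncated enzyme, a gene becomes easier to activate even while it stays methylated, probably because other repressors are poorly recruited.

An imaging scientist might equally suppose that washing brain tissue in detergent reveals how much MRI contrast comes from lipids. The wash also causes swelling and can extract iron, so the estimate is probably too high. The mechanisms differ, but each intervention changes more than its label says.

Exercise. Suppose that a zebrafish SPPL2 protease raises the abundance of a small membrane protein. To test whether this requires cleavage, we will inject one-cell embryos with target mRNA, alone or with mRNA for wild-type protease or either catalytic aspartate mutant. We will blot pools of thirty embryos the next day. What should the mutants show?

Solution. The label here is "cannot cleave", and the possible unlisted change is "cannot bind". In mammalian SPPL2c, both aspartates help hold and protect an uncut partner. If the fish enzyme does likewise, both mutants will lose the increase, and cleavage, like the lipids, will get undeserved credit. The same blot is thus possible under either mechanism.

Test that suspicion with an inactive enzyme that keeps its aspartates. Screen PAL-motif substitutions for normal expression and localization with no cleavage of a known substrate. Inject one alongside the other constructs, and measure both target abundance and co-precipitation. Under protective binding, it should keep the increase, provided that it still binds. If cleavage is required, even inactive mutants that bind normally should lose it.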